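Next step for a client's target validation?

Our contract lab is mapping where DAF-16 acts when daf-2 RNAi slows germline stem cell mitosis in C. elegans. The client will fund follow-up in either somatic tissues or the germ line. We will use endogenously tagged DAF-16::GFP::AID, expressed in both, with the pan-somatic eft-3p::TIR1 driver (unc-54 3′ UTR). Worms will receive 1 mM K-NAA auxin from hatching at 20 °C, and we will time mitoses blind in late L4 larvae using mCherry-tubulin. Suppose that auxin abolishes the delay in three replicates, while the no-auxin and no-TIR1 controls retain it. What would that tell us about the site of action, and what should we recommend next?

The reasoning depends on where DAF-16 actually disappears, so let us follow it through the worm. At hatching, the tagged protein is present in both soma and germ line. Auxin reaches both, and DAF-16 is destroyed wherever TIR1 is also present. By late L4, any cell containing even a little TIR1 has had about two days to lose it.

Your controls settle several worries. The delay persists without auxin, so neither the tag nor auxin-independent degradation has disabled DAF-16. It persists in auxin-treated worms lacking TIR1, so K-NAA itself is not responsible. Blind timing guards against scoring bias, and incomplete degradation would tend to preserve the delay, so it cannot easily explain its loss.

What remains is whether TIR1 stays in the soma. The label pan-somatic describes where this driver is readily seen to work, but eft-3 encodes a translation elongation factor whose promoter can also be active in germ cells. The unc-54 3′ UTR favours somatic expression without guaranteeing germline silence. Because TIR1 acts catalytically, an amount too small to see could remove much of the germline DAF-16 over larval development, though results vary between labs on whether this driver depletes germline proteins. In that case, a purely germline site of action would give exactly your result, including both controls, in every replicate.

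Fortunately, the GFP tag lets you look at the protein that matters. You would measure it in distal germ cells, avoiding the neighbouring somatic sheath and distal tip cells, and use untagged worms to subtract background because the signal may be faint.

The result would show that the delay needs DAF-16, but would not yet establish where. Germline depletion is a real, though unproven, risk. Before the client commits, quantify germline DAF-16::GFP in late L4 daf-2 RNAi worms of this strain, with and without auxin, against untagged background. Recommend somatic follow-up only if germline signal is clearly detectable and preserved; otherwise report the site as unresolved.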